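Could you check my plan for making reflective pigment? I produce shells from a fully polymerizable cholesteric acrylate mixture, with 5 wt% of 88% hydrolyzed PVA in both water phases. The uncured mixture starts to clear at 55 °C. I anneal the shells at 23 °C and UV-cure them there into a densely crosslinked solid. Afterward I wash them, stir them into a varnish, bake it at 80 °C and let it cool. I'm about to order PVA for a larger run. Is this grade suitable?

Most people would start with your 88% grade, and here that is right. It becomes risky when fluid shells turn isotropic and cool back to cholesteric, which can burst them within seconds and calls for at least 98% hydrolysis. Yours are crosslinked solids before they meet any heat, so the uncured mixture's 55 °C clearing point no longer applies. Order the same grade, keep 5 wt% in both phases, anneal at 23 °C until the reflection is uniform, and cure fully before washing and baking.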